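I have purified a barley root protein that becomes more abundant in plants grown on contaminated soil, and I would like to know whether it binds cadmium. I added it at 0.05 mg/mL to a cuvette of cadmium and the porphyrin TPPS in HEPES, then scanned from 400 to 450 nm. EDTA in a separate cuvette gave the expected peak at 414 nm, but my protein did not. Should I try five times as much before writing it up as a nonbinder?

A scan like yours can arise in two ways. The protein may leave cadmium on the dye, so the complex goes on absorbing at 432 nm. Alternatively, it may take the cadmium and also bind the released dye, pushing its 414 nm band to longer wavelengths. With just 18 nm between the bands, these outcomes can look alike. Your result is inconclusive, and extra protein would probably deepen any masking.

Repeat the experiment with 0.1% SDS, which suppresses binding between dye and protein.

1. Scan cadmium-free TPPS four ways: alone, with protein, with SDS, and with both. This shows how far your protein moves the band. Begin at 0.1% SDS, since less may be insufficient, and settle on the lowest level that holds the peak at 414 nm at your highest protein concentration.
2. Assemble the reagent for final concentrations of 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. Let the 432 nm band develop before adding the SDS.
3. Add the barley protein to about 0.05 mg/mL and scan from 400 to 450 nm. Compared with a protein-free blank, binding appears as a rise at 414 nm together with a fall at 432 nm.
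4. Run 0.1 mg/mL lysozyme as a nonbinding control.
5. Add EDTA to a cuvette that contains your protein and make sure the 414 nm peak appears. Your earlier EDTA control could not expose masking because it had no protein in it.

The recipe rests on very few samples, and nobody should assume that your protein stays folded in SDS. Weak or slow binding may also escape detection, and spare cadmium can fill scarce sites without freeing any dye. Before publishing either answer, check it by isothermal titration calorimetry with no dye or detergent.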